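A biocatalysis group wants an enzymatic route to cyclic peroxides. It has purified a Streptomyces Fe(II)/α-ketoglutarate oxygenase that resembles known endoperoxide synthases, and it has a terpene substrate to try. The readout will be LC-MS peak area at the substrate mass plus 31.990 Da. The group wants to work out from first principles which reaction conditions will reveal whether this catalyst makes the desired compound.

Run the primary assay on copurified iron alone, and add 100 µM FeSO₄ only to a duplicate. This follows from how the signal arises.

Each active site binds one iron, so unbound iron is at least the total iron minus the concentration of sites. With 10 µM sites and 100 µM supplement, at least 90 µM lies outside them, and ascorbate keeps it ferrous.

Turnover converts substrate of mass M into peroxide of mass M + 31.990. Ferrous iron can then cleave the O–O bond and start a rearrangement. Because no atoms are gained or lost, the signal at that mass includes both surviving peroxide and its isomer. It can remain strong when no peroxide is left.

You must therefore minimize free iron and distinguish products by retention time. Purify without chelators, supply 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate, quench without acid, and overlay both chromatograms. Distrust a peak that takes over upon supplementation. The mechanism is largely inferred, so test isolated product with Fe(II) and ascorbate alone. If the enzyme needs added metal, the same balance sets a limit of about one equivalent.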